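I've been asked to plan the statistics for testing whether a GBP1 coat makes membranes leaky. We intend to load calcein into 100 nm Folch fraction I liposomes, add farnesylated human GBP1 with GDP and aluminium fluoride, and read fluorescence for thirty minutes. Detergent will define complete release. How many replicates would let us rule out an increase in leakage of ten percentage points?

A negative result would be meaningful only if the treatment had reached its target, and this design measures the consequence without measuring the contact. That is risky for anything that can stow its membrane anchor in assemblies of its own. It may be fully active yet occupied elsewhere, and repetition merely tightens the error bars around an untreated sample.

Here the treatment is a coat, and the diversion is GBP1's free discs and stacks. These can take up most of the protein beside Folch vesicles, negatively charged though they are. Any leakage caused by coating would be underestimated, and I could confidently call a coat harmless without having made one. The evidence is limited, other groups' results vary, and there is no established explanation, so I need to find out what our lipids do.

I'll move the assay to brain polar lipid extract and compare it with our Folch, with and without 25% cholesterol. Binding tests will use matched vesicles without calcein, whose fluorescence would overlap the donor's. With Alexa Fluor 488 on GBP1, 0.5% rhodamine-PE and 0.5 mg/ml lipid, I'll titrate until activation-dependent FRET levels off, probably near 10 µM protein on polar extract. Once negative stain also shows fringed vesicles, I'll run a leakage pilot on that composition and calculate the replicate number from the variation between independent preparations.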